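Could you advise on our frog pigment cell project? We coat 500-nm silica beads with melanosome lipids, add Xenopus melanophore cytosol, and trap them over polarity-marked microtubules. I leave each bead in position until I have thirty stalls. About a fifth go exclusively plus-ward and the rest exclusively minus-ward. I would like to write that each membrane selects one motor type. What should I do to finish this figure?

Spend your next session putting the same beads down repeatedly. Thirty stalls in one position amount to one trial, because most of the membrane is out of reach and the bead probably turns very little. So far, you can report only direction during that placement.

After a few stalls, take the bead well off the glass, cut the trap for a moment, and follow it while it tumbles. Recapture it and try the same microtubule again, waiting about 45 seconds for activity. Clear stalls in the opposite direction show that it holds both motors.

Your split suggests a plus-ward probability of p = 0.2. If all beads are similar and carry both, an independent retest should reverse 2p(1−p) of them, about a third. Strict selection predicts none. To call an individual bead single-motor, obtain fourteen agreeing active placements, which puts the chance of a miss, pⁿ + (1−p)ⁿ, below 5%.

The approach rests on latex beads with simple coatings, so establish the reversal rate on your silica, keeping the diameter unchanged.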